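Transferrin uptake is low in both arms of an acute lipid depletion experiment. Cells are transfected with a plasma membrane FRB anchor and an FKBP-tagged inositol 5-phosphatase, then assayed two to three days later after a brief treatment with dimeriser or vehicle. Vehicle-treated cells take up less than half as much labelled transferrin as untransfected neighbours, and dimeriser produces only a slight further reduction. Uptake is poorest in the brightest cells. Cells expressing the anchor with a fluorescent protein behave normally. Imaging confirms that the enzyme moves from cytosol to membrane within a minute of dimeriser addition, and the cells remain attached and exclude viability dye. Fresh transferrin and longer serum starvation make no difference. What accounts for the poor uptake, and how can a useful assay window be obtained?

The phosphatase is most likely depleting PIP2 before dimeriser is added. An FKBP-tagged enzyme is still active in the cytosol, and at high expression it may meet the membrane often enough, over two to three days, to suppress clathrin-mediated endocytosis. That would explain why the brightest cells are worst and why successful recruitment has little left to inhibit. Not every setup shows this basal depletion, so check yours with the dead-enzyme control below.

Express less enzyme for less time. Try one third and one tenth of the present enzyme DNA, keeping the anchor constant and making up the total with empty vector, and assay at 16 to 24 hours. Plot uptake against enzyme fluorescence for individual cells, find the range in which vehicle-treated cells retain at least 80% of their neighbours' uptake, and apply that same gate to both arms. Your existing images may already reveal a usable window among the dim cells.

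Run a catalytically dead enzyme plus anchor alongside, compared at matched brightness without dimeriser. Normal uptake with this control confirms basal activity as the cause. If it also inhibits, suspect overexpression of the fusion itself, particularly if it retains regions that bind endocytic proteins, and use the isolated catalytic domain. Transferrin binding at 4 °C is a useful further check, since an internalisation block should leave surface receptor normal or raised, whereas low binding suggests fewer receptors.

For the assay, starve for 30 minutes, add dimeriser for two to five minutes (typically 100 nM rapamycin or 500 nM rapalog), then give about 25 µg/mL transferrin for five minutes at 37 °C. Chill and acid wash before fixing, because surface-bound label can conceal inhibition. Aim for near-normal uptake with vehicle and a fall of at least half with dimeriser.

If too few cells fall within the useful range, move to a weaker promoter or a doxycycline-inducible stable line, induced for only 6 to 16 hours. Should basal activity persist even then, an attenuated or split phosphatase is the next option, although it will need validating with a PIP2 sensor. Recheck baseline uptake too, since a sensor can stay on the membrane despite partial depletion.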